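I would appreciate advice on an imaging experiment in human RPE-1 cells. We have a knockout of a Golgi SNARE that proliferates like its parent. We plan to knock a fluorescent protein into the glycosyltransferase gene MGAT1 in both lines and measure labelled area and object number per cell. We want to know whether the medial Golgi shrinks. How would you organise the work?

Most people would equate labelled area with compartment size, but losing enzyme can mimic shrinkage. In ecm9Δ yeast, which grows normally, the Golgi enzymes Anp1 and Mnn9 are hard to tag and depleted from purified Golgi. That evidence is narrow, so test your human cells directly.

Edit MGAT1 and a locus known to tolerate tagging in both lines simultaneously. Should the control fail too, troubleshoot editing. Should MGAT1 fail only in the knockout, try another tag or marker. Then compare total and Golgi-localized fluorescence. Report shrinkage only if a medial marker that is not a glycosyltransferase shows it as well.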